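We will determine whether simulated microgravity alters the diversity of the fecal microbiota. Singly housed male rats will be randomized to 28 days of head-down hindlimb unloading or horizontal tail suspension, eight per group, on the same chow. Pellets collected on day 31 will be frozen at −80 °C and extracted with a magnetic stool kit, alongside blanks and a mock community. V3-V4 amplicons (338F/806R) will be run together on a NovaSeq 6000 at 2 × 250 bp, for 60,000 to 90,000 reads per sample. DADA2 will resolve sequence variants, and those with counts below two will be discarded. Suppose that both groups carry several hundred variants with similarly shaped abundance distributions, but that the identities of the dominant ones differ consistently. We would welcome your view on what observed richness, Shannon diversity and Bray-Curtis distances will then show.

The community first has to reach the pellet. If unloading ends on day 28 and you collect on day 31, three days of reloading could shrink the difference, so keep the rats suspended until collection or describe the samples as early recovery. Your supposition is that a consistent difference remains, so this affects its interpretation more than the pattern.

Freezing preserves the DNA well, but extraction can leave tough Gram-positive cells unbroken, and the primers amplify some taxa better than others. The amplicons, roughly 470 bases at the long end, also leave only about 30 bases of overlap, so heavy truncation would lose longer variants at merging. Because your groups have different dominant organisms, these losses need not be equal. They would have to remove or greatly distort several dominant variants to change the outcome, though, which is unlikely with bead beating and light trimming. Your mock community and read retention will reveal any major loss.

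At denoising, very rare variants are absorbed into neighbours or discarded, and the NovaSeq's binned quality scores make it worth inspecting the error fit. Your count filter removes little more, since DADA2 rarely reports singletons. Even if only 40,000 reads survive, a variant at 0.01% yields about four. Both groups should therefore lose a similar rare tail, and rarefying will handle the modest depth differences.

The final calculations differ in what they retain. Richness counts variants and Shannon diversity uses their proportions, but both discard identity, whereas Bray-Curtis compares each variant's abundance between samples. You should see similar observed richness and Shannon diversity in the two groups, with Bray-Curtis distances larger between groups than within them. Expect separation on ordination and a group effect by PERMANOVA, with a dispersion check alongside. That would mean altered composition without a detectable change in within-sample diversity.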